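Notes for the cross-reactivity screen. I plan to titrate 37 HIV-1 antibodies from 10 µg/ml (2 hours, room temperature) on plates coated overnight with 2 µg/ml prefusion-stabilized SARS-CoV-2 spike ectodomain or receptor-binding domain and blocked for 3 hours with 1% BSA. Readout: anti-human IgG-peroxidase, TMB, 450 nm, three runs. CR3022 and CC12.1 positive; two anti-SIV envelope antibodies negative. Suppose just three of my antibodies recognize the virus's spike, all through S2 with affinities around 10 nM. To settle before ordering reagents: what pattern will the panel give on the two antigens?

Let's start with what ELISA relies on. It was built around soluble proteins that keep their epitopes when adsorbed to plastic. Our stabilised ectodomain and receptor-binding domain fit that description reasonably well. The ectodomain contains most of S2, while the receptor-binding domain contains none.

Could truncation or adsorption create false binders? We do expose an artificial trimer base, and some molecules will unfold. But an HIV antibody would have to recognise those surfaces well enough to survive washing on a blocked plate. An occasional polyreactive antibody might give a weak signal at the top concentration, but that is unlikely to resemble a saturating titration. The anti-SIV controls show us general background.

Could we miss real binders? Our starting 10 µg/ml is about 67 nM, giving roughly 87% occupancy at 10 nM affinity before any help from avidity. We would lose an epitope that needs the membrane or postfusion shape, but nothing here points to that.

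So we expect three antibodies to titrate on the ectodomain, with midpoints around 1.5 µg/ml or lower, and stay at background on the receptor-binding domain. The other 34 and both anti-SIV controls should be essentially negative on both, while CR3022 and CC12.1 bind both. We can order as planned.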